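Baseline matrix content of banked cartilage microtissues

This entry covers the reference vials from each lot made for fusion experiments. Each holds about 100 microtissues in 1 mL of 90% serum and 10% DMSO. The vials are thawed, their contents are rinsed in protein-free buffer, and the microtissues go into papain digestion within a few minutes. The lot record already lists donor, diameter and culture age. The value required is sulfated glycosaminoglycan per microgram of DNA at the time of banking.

The usual approach is to dilute thawed microtissues straight into a solution with little or no protein. Its flaw appears when they must go on to fuse. Surface cells can die, presumably from the sudden fall in oncotic pressure, and leave glycosaminoglycan-poor seams despite high overall viability. Although the evidence is limited, vials intended for fusion are therefore washed through 90%, 50% and 10% serum.

These reference vials are digested within minutes. No cell has to survive or build a joint, and the matrix being measured was made before freezing. Use the ordinary direct rinse.

1. Thaw the vial at 37 °C until the ice has just disappeared. Prompt handling limits the time in which matrix can leach out.
2. Transfer the contents into 10 mL of phosphate-buffered saline with a wide-bore tip. Check the vial for stragglers so that the sample is complete.
3. Let the microtissues settle, remove the liquid and rinse briefly twice more. This clears serum, which can interfere with the assays.
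4. Add a recorded volume of activated papain solution and incubate at 60 °C overnight, or until no fragments remain. Complete digestion releases both glycosaminoglycan and DNA. Incubate a tube without tissue as the blank.
5. Assay one aliquot with dimethylmethylene blue against chondroitin sulfate standards prepared in digestion buffer. Read promptly, because the dye complex precipitates.
6. Assay another aliquot with a fluorescent DNA dye against DNA standards in matching buffer. Using the same digest makes the ratio independent of how many microtissues were recovered.
7. Subtract the blanks, correct for dilution and divide micrograms of glycosaminoglycan by micrograms of DNA. Report the mean and spread across replicate vials, so that lots can be compared fairly.

Enter the result as the lot's starting matrix content. The direct rinse calls for no correction for surface cell death.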